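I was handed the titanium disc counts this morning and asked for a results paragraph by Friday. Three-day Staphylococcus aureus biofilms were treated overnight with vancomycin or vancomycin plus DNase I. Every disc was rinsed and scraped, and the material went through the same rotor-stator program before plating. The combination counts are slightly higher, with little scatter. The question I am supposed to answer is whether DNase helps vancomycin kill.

I first need to know whether a colony stands for the same number of cells in both arms. Identical processing doesn't guarantee that. Clusters can survive the homogenizer yet come apart with DNase, and going from six live cells per particle to two would triple the count.

I'll request a repeat with vehicle (V), DNase (E), vancomycin (A) and both (C), including fluid and rinse counts. On mean log10 values, E − V above zero would suggest dispersal, though zero wouldn't rule it out. I'll put an interval on (C − A) − (E − V), remembering that a negative value indicates benefit only if inflation is similar with and without vancomycin. I also want images at three depths, stained for cells and extracellular DNA.

The homogenates matter most. If their clumping differs, I'll wash away the drug, briefly digest half of each, and recount once counts plateau and particle sizes match. That step is unproven here, so I'll confirm it spares a dispersed culture.

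Friday's paragraph can say that recoverable CFU did not fall and that disaggregation might have obscured killing. I can't claim it did.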